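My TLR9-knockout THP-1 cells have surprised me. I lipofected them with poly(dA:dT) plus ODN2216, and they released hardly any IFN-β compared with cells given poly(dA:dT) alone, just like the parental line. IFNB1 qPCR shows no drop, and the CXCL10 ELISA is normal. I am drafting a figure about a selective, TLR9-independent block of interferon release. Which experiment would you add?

Such data can arise when lipofected G-rich DNA halts most translation, independently of TLR9, while CXCL10 mRNA keeps recruiting ribosomes. Normal CXCL10 therefore cannot support your claim of selectivity. Add viability measurements and polysome profiles at about eight hours, using a control oligonucleotide with thymines substituted for the terminal guanines. Check the 254 nm trace for lost polysomes, then quantify both transcripts across fractions by spike-normalized RT-qPCR. A collapsed profile with IFNB1 in lighter fractions and CXCL10 in heavier ones means shutdown with escape. Pursue a release defect if translation proves normal.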